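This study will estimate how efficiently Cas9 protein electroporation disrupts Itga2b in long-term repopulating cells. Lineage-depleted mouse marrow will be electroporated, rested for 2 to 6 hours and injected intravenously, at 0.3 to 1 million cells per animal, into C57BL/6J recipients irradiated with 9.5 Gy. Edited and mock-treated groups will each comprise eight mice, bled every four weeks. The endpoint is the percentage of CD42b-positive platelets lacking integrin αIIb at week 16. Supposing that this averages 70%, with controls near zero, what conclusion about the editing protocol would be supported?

Let's start with what our mock group cannot show. Host platelets and unedited donor platelets both carry αIIb, so surviving host marrow would dilute the edited group's result while leaving controls at zero. How much should we expect? We are giving 9.5 Gy, a myeloablative dose, followed by a generous graft of lineage-depleted cells, and the original platelets disappear within about a week. The host contribution at week 16 is probably a few percent to roughly a tenth. At 10%, our 70% becomes 78% among donor platelets. To conceal 90% knockout, the host would have to supply over a fifth, which is unlikely with this graft.

Next we ask whether knockout and normal cells are represented equally. Losing αIIb impairs aggregation, but largely spares platelet production and lifespan. CD42b belongs to a separate receptor complex, so our gate retains knockout platelets. Any modest difference in stem cell fitness would shift the estimate without overturning it, and the four-weekly bleeds would reveal substantial drift.

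Finally, could we be reading short-lived progenitors that were easier to edit? They matter in the early bleeds, but by week 16 platelet output comes mainly from long-term repopulating cells.

We can therefore conclude that the protocol efficiently disrupts Itga2b in cells capable of long-term repopulation, with about 70% of their platelet output lacking the protein. That is a reasonable, probably slightly conservative estimate of functional knockout among engrafting cells. Since protein loss generally requires disrupting both alleles, the fraction carrying any edit may be higher.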